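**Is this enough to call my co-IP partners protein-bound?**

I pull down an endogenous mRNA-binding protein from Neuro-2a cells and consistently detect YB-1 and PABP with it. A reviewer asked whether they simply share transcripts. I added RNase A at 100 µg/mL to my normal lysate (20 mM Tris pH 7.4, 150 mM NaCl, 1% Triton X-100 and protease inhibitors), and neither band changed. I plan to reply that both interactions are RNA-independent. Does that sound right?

**Best answer**

Hold the reply until you have also digested at 450 and 600 mM NaCl. At 150 mM, mRNA and its proteins can be packed so tightly that even your generous dose leaves the connecting RNA intact. Salt can open such particles, but it has to be there during digestion. Harsher washes afterward do not test the same thing.

1. Pre-clear your usual lysate and put 900 µL into each of six tubes.
2. Add 3 µL of 5 M NaCl to two tubes, 63 µL to two and 93 µL to two. At a final 1 mL, these are 150, 450 and 600 mM.
3. Give one tube at each concentration 5 µL of 20 mg/mL RNase A and the other buffer, then make up the volume. Every concentration needs its own control, because salt can break protein contacts.
4. Try 30 minutes at 25 °C for all six. That timing is only a first guess, and enzyme activity varies with salt, so check how much RNA survives.
5. Immunoprecipitate, use identical washes, and blot for all three proteins.
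6. Normalize each partner to bait, then divide the digested value by its matching control. Collect about four independent replicates.

Put most trust in the saltiest pair whose control still contains the partner. If the ratio drops there despite being near one at 150 mM, you had a shielded RNA bridge. If it stays near one everywhere, you can argue for a protein-mediated association, though an intermediary protein remains possible. That argument is stronger if the other partner is released in the same sample. If salt alone strips the band, try something like 300 mM, and accept that the interaction may be unclassifiable.

Should PABP persist, repeat with RNase I, because poly(A) is a poor substrate for RNase A.

Support for this shielding is limited, and no general salt threshold is known, so show the reviewer the entire series.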